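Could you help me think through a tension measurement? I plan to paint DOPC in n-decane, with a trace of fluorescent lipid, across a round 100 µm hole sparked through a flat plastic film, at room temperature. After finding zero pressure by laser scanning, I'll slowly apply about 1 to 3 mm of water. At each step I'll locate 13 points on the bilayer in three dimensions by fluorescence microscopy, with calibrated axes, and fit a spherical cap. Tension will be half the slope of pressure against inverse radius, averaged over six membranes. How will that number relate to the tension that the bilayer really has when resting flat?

The fit assumes equal curvature in all directions, so consider whether anything could make the bulge lopsided. DOPC is fluid at room temperature, making its tension the same in every direction. The pressure difference is uniform, with comparable solutions on both sides, and bending stiffness is negligible at this scale. Such a film on a round, flat rim forms a spherical cap. Small irregularities from sparking are smoothed by the decane torus and fade towards the centre, so they will barely affect the radius.

Next, consider whether bulging raises the tension. Taking roughly 3 mN/m, your 10 to 30 Pa gives radii of about 600 to 200 µm and adds at most about 2% to the area. With slow steps, the torus supplies that lipid, so the bilayer grows without being stretched. Pressure against inverse radius should therefore be a straight line with a slope of twice the tension.

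Your number will equal the resting tension of the flat bilayer, both leaflets together, within measurement error and probably at a few mN/m.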